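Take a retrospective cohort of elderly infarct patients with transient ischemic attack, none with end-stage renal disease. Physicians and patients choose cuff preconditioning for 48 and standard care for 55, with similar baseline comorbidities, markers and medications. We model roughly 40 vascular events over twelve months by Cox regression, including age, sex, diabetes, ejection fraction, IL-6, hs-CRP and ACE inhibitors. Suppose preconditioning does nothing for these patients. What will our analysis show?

Because treatment was chosen, we should ask whether hardier patients received the cuff. The similar baselines argue against a large imbalance, though they cannot exclude a hidden one. Even if unrecorded frailty doubled risk and affected 40 percent of controls but only 20 percent of treated patients, it would shift the hazard ratio only to roughly 0.85. Chance is the larger influence here. Forty events leave about twofold uncertainty in either direction, and fitting eight terms adds some instability. A false positive remains possible, somewhat more often than the nominal one in twenty. Most likely, we will find no significant association, with a hazard ratio scattered around 1 and a wide interval, roughly 0.5 to 2 if centred there.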